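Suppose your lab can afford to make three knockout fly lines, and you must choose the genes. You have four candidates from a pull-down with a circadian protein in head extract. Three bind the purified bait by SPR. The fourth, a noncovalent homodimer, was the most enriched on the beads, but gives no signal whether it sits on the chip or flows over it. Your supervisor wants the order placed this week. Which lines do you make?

You can't choose yet, because the fourth candidate has only been tested as a pair. Extract can contain lone subunits, and if your bait grips the surface they use for pairing, both SPR orientations will miss it.

So tether the dimer lightly and give it 30–60 seconds of glycine, starting at pH 3 and approaching 2 if needed. Restore buffer, make sure the immobilized signal has halved, and inject bait again. We don't know how often this rescues a hit, but specific, dose-dependent binding puts that gene back in contention.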